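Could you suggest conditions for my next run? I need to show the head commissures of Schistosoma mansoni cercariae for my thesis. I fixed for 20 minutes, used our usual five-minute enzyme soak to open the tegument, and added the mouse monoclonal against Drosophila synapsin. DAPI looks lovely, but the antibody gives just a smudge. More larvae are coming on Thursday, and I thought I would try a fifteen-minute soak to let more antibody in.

Drop the soak altogether. Assuming your enzyme is Proteinase K, it impairs synapsin staining, most likely by cutting up what the antibody recognizes. Better access cannot help once that is gone.

On Thursday, add one volume of 8% formaldehyde in artificial pond water to the larvae, mix hard, and leave them for a full 2 hours. Rinse with PBS plus 0.3% Triton X-100 (PBSTx). Open the tegument with 1% SDS in PBS for 20 minutes, on the bench so that the detergent stays dissolved.

After rinsing again, block for about 2 hours with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20 in PBSTx. Give the primary a night at 4 °C, wash for more than 2 hours, and give the fluorescent secondary another cold night at 1:500.

You should see commissures linking the head cords, and a neuropil ringed by nuclei. Keep both the long fixation and the SDS, since their individual contributions are unknown. The evidence is descriptive, so digest a spare aliquot if you want to see the enzyme's effect yourself.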